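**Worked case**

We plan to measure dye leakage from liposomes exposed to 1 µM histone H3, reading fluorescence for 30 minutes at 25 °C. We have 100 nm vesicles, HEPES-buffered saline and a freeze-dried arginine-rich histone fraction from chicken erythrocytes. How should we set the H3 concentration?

This material is defined by a property that several proteins share. Assigning a pooled quantity to one contributor inflates it, especially when its share is small. In corals, for example, fertilisation attributed to neighbouring colonies can consist wholly of eggs fertilised by their own parent.

Here the pooled quantity is powder mass, and H4 is arginine-rich too. Weighing would probably deliver too little H3, together with proteins that might cause leakage themselves.

The equivalent calf thymus product, type VIII-S, contains chiefly H4 and H2 variants and cannot stand in for H3. For chicken material that is only a suspicion, which LC-MS/MS and a 15% gel with purified standards should settle. Meanwhile, describe the fraction as mixed histones in mg/L, and run this experiment with recombinant H3 at 15.3 mg/L.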